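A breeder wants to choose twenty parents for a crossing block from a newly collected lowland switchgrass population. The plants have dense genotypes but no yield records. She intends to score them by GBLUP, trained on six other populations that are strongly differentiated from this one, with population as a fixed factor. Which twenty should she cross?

**1. What could send the wrong parents into the block?**

The fixed factor could. In a distinct switchgrass population outside training, it typically reduces the within-population correlation of predictions with phenotypes by about 0.05, and sometimes by 0.2. Substituting principal components usually does little harm, but now and then costs 0.4.

**2. Would random cross-validation alert her?**

No. The models perform almost equally when the target population has members in training. Because laboratories have obtained different results, she should test her own panel by omitting each of the six populations in turn. She should compare factor, component and intercept-only models on identical plants within the omitted population, put paired intervals on the differences, and inspect both the average and the largest loss.

**3. How should she pick the twenty?**

She should correct yields for field design without centring populations, and compute relationships across training plants and candidates together. Unless a structure model wins consistently, she should make the intercept her sole fixed effect and cross the twenty plants with the highest predicted genetic values.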